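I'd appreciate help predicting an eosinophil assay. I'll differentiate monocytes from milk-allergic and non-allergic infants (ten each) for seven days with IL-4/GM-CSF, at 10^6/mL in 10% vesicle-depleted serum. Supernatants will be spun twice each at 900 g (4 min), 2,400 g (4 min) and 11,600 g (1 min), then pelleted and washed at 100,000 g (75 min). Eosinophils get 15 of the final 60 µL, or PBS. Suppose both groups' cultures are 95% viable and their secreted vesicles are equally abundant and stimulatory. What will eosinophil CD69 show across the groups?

Seven days in IL-4 and GM-CSF turns monocytes into dendritic cells, which release vesicles into the medium. Your first two speeds remove cells and large debris, the brief 11,600 g spins remove some larger particles, and 100,000 g collects the remaining vesicles. The pellet will be a mixture of exosomes and microvesicles. Since each eosinophil sample receives a quarter of a preparation, its response reflects both vesicle yield and potency, which you have set equal for equal culture volumes.

The short clearing spins could let some apoptotic material through. For that to separate the groups, though, one set of cultures would have to contribute substantially more of it. With the same cell density and 95% viability in both, the contribution should be small and similar. GM-CSF is a strong inducer of eosinophil CD69, but it is soluble, pelleting and washing should dilute it by roughly a thousandfold or more, and both groups start with the same medium.

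You should therefore see CD69 rise above the PBS control to about the same extent with vesicles from milk-allergic and non-allergic infants, whether you read median fluorescence or percentage positive. Tested on the same donor's eosinophils, the ten values in each group will scatter and overlap, with no systematic difference by allergy status. The size of the shared rise will depend on how stimulatory the vesicles are at that dose.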